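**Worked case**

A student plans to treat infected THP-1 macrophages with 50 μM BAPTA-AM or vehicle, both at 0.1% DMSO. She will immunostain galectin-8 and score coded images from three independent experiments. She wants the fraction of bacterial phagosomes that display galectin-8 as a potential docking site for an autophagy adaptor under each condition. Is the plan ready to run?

Solvent effects are the usual worry, but DMSO is matched between the arms.

More interesting is that the signal relies on machinery that the treatment can disturb. This misleads when the signal stands in for an earlier event, because failure to report the event looks like its absence. Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM can leave ruptured phagosomes unlabelled. A comparison of damage would therefore need galectin-3, which withstands chelation but favours extensive lesions.

This student, however, is asking about galectin-8 itself. A phagosome without it offers no such docking site, whether its membrane is intact or recruitment has failed. The chelator will probably lower her count sharply, and that drop is a true answer to her question. She should run the plan as written and report the percentage of galectin-8-positive phagosomes as a measure of recruitment.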